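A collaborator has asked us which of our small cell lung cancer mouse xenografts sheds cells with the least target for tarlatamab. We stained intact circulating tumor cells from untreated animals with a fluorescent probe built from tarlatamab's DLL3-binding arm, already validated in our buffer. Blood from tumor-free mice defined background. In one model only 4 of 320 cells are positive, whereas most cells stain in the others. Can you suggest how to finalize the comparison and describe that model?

The standard approach is to rank models by the fraction of cells that stain, and its weakness is that the stain may see a different part of the protein than the drug does. With an antibody to DLL3's cytoplasmic tail, a splicing change might hide cells that tarlatamab can still bind. Your probe uses tarlatamab's own binding arm, however, so it examines the relevant site directly. Go ahead with the standard ranking, with no isoform workup.

Apply the same background threshold and tumor cell definition to every model, retaining DLL3-positive cells that lack epithelial markers provided they also lack mouse leukocyte markers. For each animal, divide positive tumor cells by total tumor cells, then compare those fractions across models. Your lowest model comes to a little over 1% overall, far beneath the others.

Send it to your collaborator as "DLL3-low on circulating tumor cells, measured at the tarlatamab binding site," along with the raw counts. Mention that the probe has a detection limit and that you have not measured the implanted tumor itself.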